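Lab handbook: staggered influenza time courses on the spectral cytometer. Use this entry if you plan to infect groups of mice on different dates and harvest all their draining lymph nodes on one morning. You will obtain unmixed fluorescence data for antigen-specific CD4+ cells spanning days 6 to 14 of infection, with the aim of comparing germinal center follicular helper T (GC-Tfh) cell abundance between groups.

Most people would draw a PD-1^hi CXCR5^hi gate on day 14 and call its contents GC-Tfh in every group. That merges stages, because the gate fills before GCs form, with cells whose Bcl6 is only intermediate. Experience varies between labs, so include this check.

1. Count GC B cells and image GL7+ IgD-negative areas in each group, because T cell markers cannot show that GCs exist.
2. Apply the same settings, unmixing and CXCR5-negative, intermediate and high gates to all antigen-specific CD44^hi cells, so that groups are comparable.
3. Record mean Bcl6 antibody intensity, including in naive cells, because positivity alone can mask differences in amount.
4. Calculate (high − naive) / (intermediate − naive), where roughly 1 signals intermediate expression. Keep the raw means, as the denominator can vary and there is no validated cutoff.
5. Compare the earliest group with day 14 to choose your labels. Where the gate fills only alongside GCs, keep it. Where early Bcl6 is already at its peak level, label by GC evidence. Where it is intermediate, label by both Bcl6 intensity and GC evidence.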